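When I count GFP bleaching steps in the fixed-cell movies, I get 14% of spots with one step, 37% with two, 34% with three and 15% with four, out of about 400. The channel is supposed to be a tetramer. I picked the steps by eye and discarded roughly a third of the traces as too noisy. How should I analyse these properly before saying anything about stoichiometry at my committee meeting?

Fit a binomial distribution, corrected for the invisible zero-step spots. Your counts already agree well with a tetramer in which about 61% of GFPs are detected, which predicts 15%, 35%, 36% and 14% for one to four steps. That efficiency is below the commonly reported 80% or so, but plausible with fixation, prebleaching and missed steps.

Before the meeting, I'd do the following, in this order:

- Compare models using raw counts. For each subunit number n, fit the detection probability p by maximum likelihood, dividing the binomial probabilities by 1 − (1 − p)^n. With 400 scored spots, the tetramer gives a chi-squared of about 1.5 on two degrees of freedom. A trimer cannot give four steps without overlap or miscounting. A pentamer is harder to exclude, since it predicts only about 11 five-step spots.

- Examine the discarded third, which is your main weakness. Traces with more steps are harder to score, so compare the initial intensities of rejected and accepted spots. Brighter rejects suggest you have selectively lost higher counts.

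- Rescore everything with an automated step finder and fixed rejection rules. Test it on simulated trimers, tetramers and pentamers at your noise level. If time is short, have a colleague score 100 traces blind.

- Check that initial intensity divided by single-step size roughly matches each count, and bootstrap by cell for confidence intervals.

The most useful next experiment is a known monomer and tetramer with the same GFP, fixation and imaging, plus untransfected cells. These measure overlap, detection efficiency and background independently. Focus on a neighbouring field and start recording before opening the shutter, so you don't lose early steps. Also check whether the cells express untagged subunits, which would lower p.

For the committee, show observed and predicted counts alongside accepted and rejected traces, and say, "The distribution is consistent with a tetramer at about 60% detection, although larger assemblies aren't yet excluded."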